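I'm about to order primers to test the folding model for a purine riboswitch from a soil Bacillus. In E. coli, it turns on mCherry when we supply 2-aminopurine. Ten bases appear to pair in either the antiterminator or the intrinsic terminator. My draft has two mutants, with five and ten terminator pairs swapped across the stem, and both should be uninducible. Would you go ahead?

Both designs could overshoot and come out bright. Termination can suffer from only four swaps at the loop end, with every pair, the GC content, and the U-tract retained.

Instead, order cumulative swaps in one-pair increments from both ends of those ten bases. Clone each, plus wild type, a second time without the aptamer, removing the upstream antiterminator strand as well. You want mutants whose shortened construct stays as dim as wild type's and whose complete switch stays off with ligand. Try two or three swaps first, but let those controls set the cutoff, since terminators may differ.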